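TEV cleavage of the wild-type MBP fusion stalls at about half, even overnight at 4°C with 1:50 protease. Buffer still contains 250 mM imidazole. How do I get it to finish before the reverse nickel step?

Dialyse out the imidazole, which can slow TEV and must go before reverse nickel anyway. Use 50 mM Tris pH 8, 150 mM NaCl and 0.5 mM TCEP, add fresh protease at 1:20 by mass, and give it 2 to 4 hours at room temperature, then overnight at 4°C. Load the column with 10 to 20 mM imidazole.

If a test aliquot still stops at half with 1:5 protease, the remainder is probably soluble aggregate, which is common with MBP fusions. Size exclusion will show it in the void, and it is best discarded. Lower expression temperature should help next time. If the uncut protein is monomeric, add a few Gly/Ser residues after the site to improve access.

Either way, reverse nickel should retain uncut His-tagged fusion, so you can recover the cleaved half now.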